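A gel tells you how far something moved, and two different molecules can move equally far.

Think of genotyping a polyploid plant. With both copies of your target interrupted by an insertion, your primers may copy a sister locus instead. You get a band of the normal size, and you record a normal allele that isn't there.

Or think of the protease SPRTN nibbling the tip off histone H1. The shortened protein can stay within the original band, so you record uncut substrate and miss the reaction. Both times, you overcount the molecule you expected.

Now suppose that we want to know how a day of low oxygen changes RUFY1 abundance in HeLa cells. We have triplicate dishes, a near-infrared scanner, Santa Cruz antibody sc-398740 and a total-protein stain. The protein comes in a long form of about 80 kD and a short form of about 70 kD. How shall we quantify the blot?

You'll be tempted to accept both bands because their positions fit. But short RUFY1 is your normal allele, your uncut histone: something else could be sitting in its place. Add in a steady stranger, and any response to oxygen looks smaller than it is.

You would sequence the PCR product or label the histone's tip, whereas here you remove the target and see which signal goes. For sc-398740 in HeLa, knockdown reduces the 80 kD band only. The 70 kD band is non-specific, so keep it out of both your signal and background boxes. Normalise the upper band to total protein, divide by the normal-oxygen mean, and report long-isoform RUFY1.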